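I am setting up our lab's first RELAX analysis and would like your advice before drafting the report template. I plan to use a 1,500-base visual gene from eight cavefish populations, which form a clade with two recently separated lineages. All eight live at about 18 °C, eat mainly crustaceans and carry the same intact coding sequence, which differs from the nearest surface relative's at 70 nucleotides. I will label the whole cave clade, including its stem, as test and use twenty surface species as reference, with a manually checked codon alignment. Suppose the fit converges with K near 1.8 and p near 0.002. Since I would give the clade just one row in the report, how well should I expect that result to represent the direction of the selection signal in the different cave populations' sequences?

A single K can mislead when test branches differ, because strong intensification in one lineage can mask relaxation in another. With two cave lineages, that is the first possibility to consider. Shared temperature and diet do not exclude it, since population size or light exposure could still differ.

The identical coding sequences do settle it for these data. With no differences among the eight populations, branches within the clade should have essentially zero length and contribute almost no information about K. There are no opposing substitution patterns to average away, and the intact sequence excludes a hidden coding knockout in one population.

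The test signal therefore comes from the shared stem. Only some of the 70 differences will fall there, with the rest on the surface relative's branch. That limits the precision of K, but equally for every population. Gene flow could have spread one allele between the lineages, yet the result would still describe the sequence they all carry.

The same fit could arise if selection had changed recently in one population without leaving substitutions, or if the stem changes preceded cave entry. These possibilities limit claims about timing and present-day selection, but cannot make identical sequences carry different signals.

One row should therefore represent the direction equally well for all eight sequences, with very high confidence. K near 1.8 with p near 0.002 supports intensified selection relative to the surface reference, though not necessarily positive selection. Keep the single row, labelled as one haplotype shared by eight populations, with the signal arising on their common stem.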